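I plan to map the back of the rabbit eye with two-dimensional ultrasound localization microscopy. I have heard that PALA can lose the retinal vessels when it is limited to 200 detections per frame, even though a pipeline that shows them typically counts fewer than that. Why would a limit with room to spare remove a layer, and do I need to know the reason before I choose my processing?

I can think of two explanations. Bright noise and clutter might take the slots ahead of faint retinal bubbles. Or the expected count might be an underestimate, with real bubbles in other vessels spending the allowance. Neither is established, but under either one, another pipeline's count can't tell me whether PALA has room to spare.

The loss itself is clear: the retina is absent at 200 and appears when the same data are run uncapped. So I can act without settling the cause. If my retina is missing, I'll remove the cap, touch nothing else, log the counts per frame, and look for coherent vessels above the background in the vitreous. If they appear, the cap hid them. If they don't, I'll turn to filters, plane, sensitivity and perfusion.

That rerun is only a diagnostic, since uncapped PALA makes too many false localizations in this eye for reliable numbers. For measurements, I'll copy a complete eye pipeline that separates retina from choroid with low background, and get it running whole before I vary anything.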